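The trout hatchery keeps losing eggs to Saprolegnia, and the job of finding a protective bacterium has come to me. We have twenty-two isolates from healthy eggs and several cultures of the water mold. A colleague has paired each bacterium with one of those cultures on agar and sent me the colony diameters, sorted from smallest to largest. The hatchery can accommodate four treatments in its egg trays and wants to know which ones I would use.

I should replate the mold after coculture and choose on its recovery together with its diameter. The sorted list shows only how far it spread. An isolate near the bottom might destroy established hyphae, while the leader might leave them ready to grow again.

I'll run the pairings in triplicate against two mold strains, since killing one says little about the other. Alongside mold-only plates I want a harmless bacterium, because even that will probably cost the mold some growth.

I'll record the percentage reduction in diameter before the controls fill their dishes. Then every plate gives one plug, of the same size and from the same position, away from the bacteria, for fresh agar. When the control plugs are growing strongly, I'll divide each treated outgrowth by the control outgrowth and multiply by 100. Around 100 means full recovery, and zero suggests death. Any plug that sprouts bacteria gets marked as uncertain.

My first choices will nearly abolish one strain's recovery and slow the other more than the harmless bacterium does. After identity and fish safety checks, I'll send those plus one strong reversible inhibitor. Only the trays can show which kind saves eggs.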